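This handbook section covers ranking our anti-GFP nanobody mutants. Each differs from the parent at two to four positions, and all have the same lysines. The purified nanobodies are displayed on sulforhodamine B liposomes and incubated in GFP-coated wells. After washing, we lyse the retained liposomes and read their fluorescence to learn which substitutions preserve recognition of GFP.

The customary choice is one EDC/sulfo-NHS protocol for all mutants, but it can make a working nanobody look dead. Even with identical lysines, other substitutions probably change coupling yield or orientation.

1. Give the parent and all mutants the same terminal Avi-tag, away from the binding loops, so that all attach alike. This step matters most.
2. Biotinylate with BirA and remove free biotin, which would compete for attachment sites. Confirm near-complete labeling by a neutravidin gel shift.
3. Load portions of one streptavidin liposome batch, so that the carrier stays constant.
4. Titrate from about 1–4 nM nanobody at 1 µM total lipid. Compare at equal molar loading no higher than the signal peak, because excess protein can lower the signal.
5. Run each mutant on blocker-only wells, since substitutions can also change stickiness.
6. Retest any negative from direct coupling this way, or by BLI with free nanobody, before calling it inactive. Evidence for the artifact comes from one protein family, so its frequency among nanobodies is unknown.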